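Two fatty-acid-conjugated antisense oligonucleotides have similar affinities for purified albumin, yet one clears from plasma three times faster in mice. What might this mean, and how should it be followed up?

Most likely, affinity for purified albumin isn't capturing what the compounds do in whole plasma. Faster clearance also isn't necessarily bad, because it may reflect quicker delivery to tissue.

I'd consider these explanations, roughly in this order:

- They bind differently in plasma. Lipoproteins, other proteins and competing fatty acids all alter partitioning, and a change from 99% to 97% bound triples the free fraction. A phosphorothioate backbone binds some scarcer proteins tightly, with histidine-rich glycoprotein (HRG) a possible carrier. Results with human, bovine or defatted albumin may not carry over to mice.
- One is less stable. Linker cleavage or nuclease attack can separate the oligo from its anchor, particularly with esters, since mouse plasma is rich in carboxylesterase.
- One is taken up faster. Differences in sequence, phosphorothioate content or aggregation can increase scavenger receptor uptake in the liver.
- The assay treats them differently. Extraction recovery may differ, and hybridisation assays often count delipidated metabolites as parent.

Start by confirming that the gap is in clearance after equal intravenous doses, since subcutaneous absorption or a poorly sampled terminal phase can mislead. Then incubate both in fresh mouse plasma at 37 °C for 24 hours and follow the intact conjugate by LC-MS. Alongside that, compare binding to mouse albumin and whole plasma, using fluorescence polarisation or low-binding ultrafiltration with recovery controls. If plasma binding differs, measure Kd for HRG and lipoproteins too, with unconjugated controls, and rank carriers roughly by concentration divided by Kd. Size exclusion can reveal lipoprotein association, although weak complexes dissociate on the column. It can't separate albumin from similarly sized proteins such as HRG, so identifying that carrier takes depletion and add-back.

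Next, dose about three mice per time point, sampling plasma from five minutes to 24 hours and collecting urine, liver, kidney, spleen and the target tissue. More intact compound in kidney and urine points to a higher free fraction, while delipidated oligo appearing early in plasma or urine points to cleavage. More in liver and spleen suggests lipoprotein or scavenger uptake.

Cleavage calls for a more stable linker, and unwanted liver uptake for a less hydrophobic tail or fewer phosphorothioates. Before redesigning either compound, though, compare knockdown in the target tissue, because the faster one may be the better drug.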